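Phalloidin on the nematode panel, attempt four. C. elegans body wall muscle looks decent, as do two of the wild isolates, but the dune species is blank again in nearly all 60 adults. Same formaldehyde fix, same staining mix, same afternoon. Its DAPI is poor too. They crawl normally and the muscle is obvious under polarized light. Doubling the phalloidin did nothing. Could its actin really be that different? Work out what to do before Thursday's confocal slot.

Almost certainly not. Actin is highly conserved, and different actin wouldn't explain the poor DAPI. My best bet is a cuticle that keeps both dyes out, and possibly the fixative too, so I need to open the worms up.

1. Today I'll cut about 15 fixed dune adults in half and restain them beside intact ones. Signal spreading from the cut ends would confirm an access problem.
2. In parallel, I'll cut live adults directly in 4% formaldehyde and fix for 20 to 30 minutes. If only these stain, fixative entry was also limiting.
3. For intact animals, I'll split a fixed batch between acetone at -20°C for five minutes and three freeze-thaw cycles in liquid nitrogen followed by acetone. Methanol stays out because it spoils phalloidin binding.
4. I'll stain everything overnight at 4°C with the original phalloidin concentration, DAPI and 0.5% Triton, taking C. elegans through each treatment as a control.
5. By Wednesday I'll screen on the widefield and choose the gentlest treatment that gives even staining. If DAPI recovers but phalloidin doesn't, I'll try a shorter fix in fresh methanol-free formaldehyde.

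The few dune worms that did stain deserve a look first, since tears would support the cuticle explanation. If whole animals still fail, I'll image cut pieces on Thursday, just back from the damaged edge.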